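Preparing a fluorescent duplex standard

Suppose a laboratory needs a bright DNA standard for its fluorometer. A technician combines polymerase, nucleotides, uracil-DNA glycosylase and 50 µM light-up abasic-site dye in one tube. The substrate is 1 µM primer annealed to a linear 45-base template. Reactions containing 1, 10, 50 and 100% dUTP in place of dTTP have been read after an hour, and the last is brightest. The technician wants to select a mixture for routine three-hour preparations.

A hasty switch to 1% dUTP, prompted by the three-hour incubation, would leave most of these duplexes without any label. Such low fractions belong to prolonged rolling circle amplification. There the polymerase keeps making DNA, and sparsely labeled product can overtake densely labeled product after roughly 100 minutes, so an early comparison misleads.

This template is short and linear. Each primer is extended to the end and synthesis stops, leaving only a handful of positions where uracil can enter. Waiting longer provides no growing supply of DNA to compensate for sparse labeling. The dye is also sufficient, since even ten sites per duplex would amount to 10 µM against 50 µM dye.

The ordinary choice is therefore sound. The technician should keep dUTP plus dTTP constant, subtract a dUTP-free blank, confirm the brightest mixture in replicate, and adopt it. Here that means 100% dUTP. Brightness need not be proportional to uracil content, so half substitution may give well over half the signal, but there is no reason to search the low range.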